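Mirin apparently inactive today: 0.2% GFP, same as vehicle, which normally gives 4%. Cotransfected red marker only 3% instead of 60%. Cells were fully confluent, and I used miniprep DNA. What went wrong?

Your transfection failed, so this run says nothing about mirin. The red marker and vehicle GFP both fell twentyfold, which suggests that the few transfected cells repaired normally. At 0.2%, you are probably too close to background to see inhibition.

- Confluence is the likeliest cause, because packed cells take up and express DNA poorly. Split them, let them resume growing, and transfect at 60 to 70% confluence.
- Miniprep DNA may have contributed through endotoxin, salt or RNA that inflates the concentration reading. Use an endotoxin-free midiprep or maxiprep, ideally one that has worked before.
- If fixing both doesn't help, try fresh transfection reagent and a new vial of cells, and test for mycoplasma.

I'd simply repeat with subconfluent cells and good DNA, keeping your usual mirin dose and a no-I-SceI control. To find the culprit at the same time, add one subconfluent well transfected with the miniprep DNA. If that well turns properly red, confluence was the problem.

Check the red marker at 24 hours and restart if it is far below normal, which saves waiting for a failed harvest. Once you are back near 60% red and 4% GFP in vehicle, you can judge mirin by comparing GFP within the red population.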